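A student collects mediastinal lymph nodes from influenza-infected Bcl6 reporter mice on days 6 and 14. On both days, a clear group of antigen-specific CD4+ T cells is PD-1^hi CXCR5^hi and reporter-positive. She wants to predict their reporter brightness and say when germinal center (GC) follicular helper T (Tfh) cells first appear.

**How bright will these cells be?**
On day 6, expect intermediate Bcl6, like that of PD-1+ CXCR5+ cells. Expect far more by day 14, after further differentiation that requires B cells.

**Are the day 6 cells GC-Tfh?**
No. This gate fills before GCs form, and scoring cells as positive hides their lower Bcl6.

**What would justify that name?**
Their Bcl6 mean fluorescence intensity must clearly exceed the intermediate gate's, and GC B cell counts and sections must show GCs. Findings differ between labs, so check both on each day in your own mice.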